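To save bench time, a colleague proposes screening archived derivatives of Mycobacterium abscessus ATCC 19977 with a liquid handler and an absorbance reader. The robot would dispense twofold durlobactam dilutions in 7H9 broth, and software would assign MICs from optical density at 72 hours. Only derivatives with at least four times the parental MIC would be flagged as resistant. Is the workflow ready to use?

Screen by agar dilution instead. PonA1 loss pushes the durlobactam MIC up more than sixteenfold on 7H10 agar at five days, but twofold at most in three-day 7H9, so even a flawless reader would leave those mutants unflagged. Spot 15 µL of each derivative and the parent, at OD600 0.05, onto drug-free 7H10 and twofold dilutions spanning 1 to at least 128 mg/L. On day five, find the lowest concentration preventing visible growth, taking a reproducible fourfold increase as a working flag. Clear no derivative on its absorbance result alone.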